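A pharmacologist would naturally assume that a drug stripped of its binding arms is harmless. Yet CLR03, the inactive version of the inhibitor CLR01, lowers fibroblast viability in serum-free medium at doses where CLR01 does not. Signals that require healthy cells then fall in the control too, and real inhibition looks feeble.

A surgeon may place similar trust in a buffer-soaked collagen sponge. Implanted beside a rat's spine, however, it attracts scavenging immune cells into nearby nerves. If every operated animal receives one, the operation gets the blame and the implant's effect is missed.

In both cases the reference produces part of the response, and that part vanishes from the comparison. Consider now a worked case.

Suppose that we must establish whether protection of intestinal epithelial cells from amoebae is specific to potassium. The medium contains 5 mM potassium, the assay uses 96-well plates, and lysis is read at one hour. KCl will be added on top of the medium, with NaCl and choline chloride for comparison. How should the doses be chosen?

Like the analogue and the sponge, the comparison salts are interventions, and any protection they give will shrink potassium's apparent advantage. In this system, for unsettled reasons, either can prevent most killing at 50 mM. A single high dose would therefore suggest a nonspecific salt effect.

Untreated wells reveal this activity, but recovering the hidden difference takes whole curves. Prepare twofold dilutions of each salt from 50 down to about 1.5 mM, plus potassium sulfate at half those molarities. Add them immediately before the amoebae, subtract salt-matched spontaneous release, and express killing relative to wells with no addition. Fit each half-inhibitory concentration (IC50) in terms of added cation. Call the protection selective if both potassium salts have similar IC50s, reliably below those of both controls.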